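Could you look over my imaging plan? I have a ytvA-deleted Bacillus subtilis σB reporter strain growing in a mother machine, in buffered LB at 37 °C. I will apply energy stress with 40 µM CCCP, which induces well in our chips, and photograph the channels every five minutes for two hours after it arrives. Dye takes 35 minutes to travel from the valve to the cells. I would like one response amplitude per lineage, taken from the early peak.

These traces arise when falling energy levels activate σB, which drives production of a fluorescent protein that then matures and becomes visible. How soon that happens depends on the compound. A short recording fails with mycophenolic acid, which depletes guanine nucleotides and, at 60 µg/ml, takes around 190 minutes to give half its eventual sustained signal. You are using CCCP, which interrupts ATP production directly. At your dose, expect a half-maximal signal in roughly 20 minutes and a transient peak. Your two-hour plan is appropriate, so go ahead.

1. Let the cells reach uniform exponential growth. Allow 10–12 hours if you load them from stationary phase.
2. Record about an hour of unstressed frames, and average these to obtain a baseline for each lineage.
3. Switch the valve 35 minutes before you want exposure to begin, and call the arrival time zero.
4. Image every five minutes for two hours, as you proposed. That spacing will help you locate a brief maximum.
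5. Plot the mean trace and find its peak. For each lineage, average the frame at that time with its two neighbours, and subtract the baseline. Keep the window narrow, because including the decline would understate the amplitude.
6. Run a solvent-only channel and a ΔrsbP strain alongside, to confirm that the rise reflects energy-stress signalling.
7. Inspect the images for dying cells and crowded channels, both of which can create false peaks. Compare the average with and without those lineages, and record elongation as a measure of cell health.

Your strain lacks YtvA, so activation through that blue-light sensor needs no separate control. Report the baseline-subtracted amplitudes together with the time of the peak. There is no reason to extend this run by several hours.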